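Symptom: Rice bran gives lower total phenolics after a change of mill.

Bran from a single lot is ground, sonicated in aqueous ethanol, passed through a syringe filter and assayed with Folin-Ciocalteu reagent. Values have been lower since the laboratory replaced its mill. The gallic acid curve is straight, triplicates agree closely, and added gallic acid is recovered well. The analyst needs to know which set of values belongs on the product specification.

Most people first blame the membrane and substitute a hard spin. This is unlikely to help, because both treatments discard particles that can still carry reactive compounds after sonication. Losses can reach about a third and may vary with the grind. A dissolved spike stays in the liquid, so its recovery proves nothing about the solids.

Remedy: Move filtration to the end. Shake the crude extract before pipetting, run the full reaction on the suspension, then push it through 0.22 μm Nylon 66 and read immediately at 760 nm. Keep incubation times equal, and filter standards and blanks too, including a sample blank without colour reagent.

Confirmation: This cause is not established for bran, so assay extracts from both grinds in both orders. The percentage missed is 100 × (1 − filtered-first result / filtered-last result). If the grinds agree better when filtered last, discarded solids probably explain the shift, and both earlier sets may be low. Remeasure for the specification, since a variable loss cannot be fixed with one multiplier.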